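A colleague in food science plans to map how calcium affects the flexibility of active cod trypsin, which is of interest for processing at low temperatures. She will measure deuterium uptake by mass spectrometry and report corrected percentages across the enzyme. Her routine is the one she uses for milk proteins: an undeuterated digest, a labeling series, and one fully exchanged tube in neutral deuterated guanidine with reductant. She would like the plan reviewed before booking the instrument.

She should split the fully exchanged sample into a tube with a trypsin active-site inhibitor and a solvent-matched tube, then compare both with the undeuterated digest. Human prolyl oligopeptidase loses specific peptides in near-neutral 6 M guanidine, possibly by cutting itself. That is only briefly reported, and whether trypsin does likewise isn't established, but any peptide missing from her lone control could not be corrected.

She can try adding inhibitor before denaturant, judging the dose by recovery, which is not assured. Both tubes should match her samples in deuterium fraction, quench and analysis. She should note whether missing peptides contain lysine or arginine, trypsin's targets.

An inhibited tube alone would be risky, since prolyl oligopeptidase's catalytic peptide goes undetected when it is labeled with a covalent inhibitor bound.

If the solvent tube loses nothing, she should use it. Otherwise, restored peptides take their masses from the inhibited tube, and the catalytic peptide from the solvent tube if it is there. For gaps shared by both, she should examine inhibition and handling and report uncorrected uptake.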